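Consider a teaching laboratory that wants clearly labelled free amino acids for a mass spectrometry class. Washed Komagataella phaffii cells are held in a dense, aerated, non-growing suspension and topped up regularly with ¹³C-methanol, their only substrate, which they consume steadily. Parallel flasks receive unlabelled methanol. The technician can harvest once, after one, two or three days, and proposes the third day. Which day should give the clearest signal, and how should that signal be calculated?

The choice follows from a carbon balance. Let a free metabolite pool of constant size P receive tracer carbon at rate a and unlabelled biomass carbon at rate b. Its tracer-derived fraction, x, obeys

P dx/dt = a(1 − x) − bx.

With steady rates and no initial label, this gives

x(t) = [a/(a + b)] × [1 − exp(−(a + b)t/P)].

Enrichment therefore rises towards a plateau. It can fall only if a/(a + b) drops below the value that x has already reached.

That can happen in non-growing yeast fed only formate. Its oxidation yields one NADH, the cells probably starve, and a shrinks while old biomass keeps supplying carbon. Such cultures are best harvested at about 24 hours.

Here the substrate is methanol, which yields up to twice the NADH and can keep non-growing cells gaining label over three days. The technician should harvest on day three as proposed.

1. Maintain the feeds in replicate labelled and control flasks until 72 hours.
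2. Because pools keep turning over during handling, quench in 60% methanol at about −27 °C. Filter quickly and extract in hot 75% ethanol.
3. Because other atoms also contribute heavy isotopes, correct the areas for natural isotopes outside the metabolite's own carbons.
4. Because total area depends on the amount injected, calculate each isotopologue fraction as fᵢ = Aᵢ/ΣA, using the corrected areas A.
5. Because overlapping peaks distort these fractions, retain only fragments whose controls match theoretical distributions within 5%.
6. Any incorporated ¹³C moves a molecule out of M+0, so calculate labelling as f₀(control) − f₀(labelled). Require it to exceed both the measured control error and replicate scatter.

Fast pools may level off before the third day, while slower ones benefit from the wait.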